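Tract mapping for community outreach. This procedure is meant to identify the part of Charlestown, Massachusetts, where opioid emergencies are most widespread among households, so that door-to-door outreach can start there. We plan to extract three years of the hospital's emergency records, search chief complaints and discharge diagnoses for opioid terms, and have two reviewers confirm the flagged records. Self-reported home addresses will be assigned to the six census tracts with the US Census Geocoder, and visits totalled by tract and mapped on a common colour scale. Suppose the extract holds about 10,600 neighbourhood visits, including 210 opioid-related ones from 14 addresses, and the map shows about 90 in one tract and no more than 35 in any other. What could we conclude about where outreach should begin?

The number I'd look at first is the 14 addresses. With 210 visits, that is an average of 15 visits per address, so the map mostly measures repeated emergencies at a few places. Your question is how many households are affected, and visit totals only track that if visits per household are similar between tracts.

Here the repetition is easily large enough to change the ranking. The leading tract's 90 visits could come from one or two addresses, while a tract with 35 could contain five. Even the gap of 55 visits could be one person attending about every three weeks. Reviewer confirmation would not reveal this, because every visit could be a true opioid emergency.

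An address also need not be a household. Such heavy concentration could reflect a shelter, recovery residence or apartment building with unit numbers dropped. Those would call for quite different outreach from a single family home.

You can conclude that one tract generated about 43% of the recorded visits, but not that emergencies are most widespread among its households. Recount distinct patients and dwellings by tract, identify what each of the 14 addresses is, and compare affected households with total households. With only two or three addresses per tract on average, that probably won't produce a convincing winner either. I'd begin with confidential follow-up through the patients' care teams and with any facilities identified, and choose the door-to-door area using broader evidence, such as ambulance and overdose death records. Keep the map internal, since it could identify people.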